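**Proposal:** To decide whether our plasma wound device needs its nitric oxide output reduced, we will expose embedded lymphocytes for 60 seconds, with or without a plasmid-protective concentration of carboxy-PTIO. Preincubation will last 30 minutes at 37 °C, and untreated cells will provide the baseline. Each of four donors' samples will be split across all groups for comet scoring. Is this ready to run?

**Review:** Donor variation is the obvious objection, but splitting every sample across the groups answers it. My concern is that one ingredient never appears apart from the exposure. Whenever two treatments arrive together, harm done by the supposed protector gets charged to the agent under test. Scavenger-induced breaks would here read as plasma damage that persists without nitric oxide, and you might leave a harmful output unchanged.

Protecting plasmid does not establish safety in cells. Under your incubation conditions, carboxy-PTIO can itself give lymphocytes a damage score near 60%, which plasma then leaves unchanged. Other laboratories find it harmless or protective in different cells and assays, so you need your own check.

Before starting, test scavenger and solvent on unexposed, identically handled cells, with buffer and a positive control. If the scavenger raises the baseline, lower its concentration and recheck plasmid protection, or replace it. Keep a scavenger-only slide for every donor in the main run.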